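A fly receives a two-second train of pulses at five volts, rests, and receives a stronger one. We climb this ladder to find its seizure threshold. Yet the weak trains can apparently suppress later seizures, possibly by depleting synaptic vesicles, so a susceptible fly can pass for a resistant one.

Virologists can meet something similar with a drug that stops cell compartments from acidifying. Added just as a virus is replicating fastest, it can cut the yield sharply. Present throughout, it can leave the yield normal, for reasons still unsettled. In both cases, a treatment does less to a subject already exposed to it.

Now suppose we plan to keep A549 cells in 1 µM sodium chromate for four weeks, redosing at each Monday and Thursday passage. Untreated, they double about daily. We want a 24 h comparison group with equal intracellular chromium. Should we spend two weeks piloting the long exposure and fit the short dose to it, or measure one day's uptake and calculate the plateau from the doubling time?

The calculation lets a first encounter speak for weeks of exposure, and effects often shrink over such a history. Our passaged cells correspond to the flies partway up the ladder, or to the continuously drugged culture. We are measuring a metal's concentration, though, so the analogy supplies neither a mechanism nor a number.

On paper, trapped chromium builds to twice its one-day level, and we would choose an acute dose of 2 µM. That could load the comparison group five to seven times too heavily, and we would mistake an effect of burden for one of duration.

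In passaged A549 cells, chromium can actually settle at about a third of its 24 h value, despite fresh dosing. Nobody knows why. So run the pilot, measuring weekly with harvest density, medium volume and time since dosing fixed. Expect a matching acute dose near 0.35 µM. Test 0.1, 0.2, 0.35, 0.5 and 1 µM at the chronic harvest density, and interpolate.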